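Physiologists might reasonably expect tissue in a dish to forget its donor's routine. However, angiotensin II lowers the mRNA for a fat-processing enzyme in rat visceral fat collected at midday, but not at lights-on or after fasting, probably because a relay protein is then scarce.

Time in culture matters too. Purified rat insulin-producing cells divide in response to glucocorticoids given early, yet can become unresponsive within a week without serum, for reasons unknown. In each case, identical treatment meets material already changed by its past.

Try this exercise.

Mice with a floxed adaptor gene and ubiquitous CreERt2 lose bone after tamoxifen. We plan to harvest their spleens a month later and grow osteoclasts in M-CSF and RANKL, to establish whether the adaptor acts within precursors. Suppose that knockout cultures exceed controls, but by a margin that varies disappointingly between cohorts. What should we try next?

The solution starts with the interval before sampling, when conditions differ between groups and can leave lasting marks. Spleen cells correspond to the fat, and a month of mutant hormones and cytokines to the donor's routine. Priming or enrichment of precursors could produce the excess, and adding cohorts might merely make a false claim of autonomy statistically significant.

This is unproven for spleen. However, marrow forms extra osteoclasts after body-wide deletion of salt-inducible kinases, with no detectable increase after deletion in culture. Since carry-over may explain a whole phenotype, cultures from deleted animals should not be offered as evidence of intrinsic action. Next, isolate precursors from uninjected Cre-positive and Cre-negative mice. Try 300 nM 4-hydroxytamoxifen against vehicle for 72 hours, confirm deletion, and differentiate, including submaximal RANKL. A Cre-dependent increase would support an intrinsic role.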